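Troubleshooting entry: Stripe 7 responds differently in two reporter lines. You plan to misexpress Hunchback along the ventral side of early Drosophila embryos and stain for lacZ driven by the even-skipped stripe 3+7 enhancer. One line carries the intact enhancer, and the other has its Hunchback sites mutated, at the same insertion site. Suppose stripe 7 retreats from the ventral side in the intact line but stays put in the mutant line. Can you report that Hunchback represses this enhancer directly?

The intact enhancer already responds to Hunchback, and that response depends on Hunchback's sites. Repression is therefore in plain view.

Extra constructs are needed when a mutation abolishes expression and you want to call the sites activating. In stripe 2+7 reporters, for example, mutating predicted Caudal sites removes stripe 2 because those sequences normally block Hunchback repression. Mutating the Hunchback sites too brings the stripe back, which exposes that relationship.

Your conclusion rests on no such loss, so it needs no double mutant. Report direct repression through the Hunchback sites.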